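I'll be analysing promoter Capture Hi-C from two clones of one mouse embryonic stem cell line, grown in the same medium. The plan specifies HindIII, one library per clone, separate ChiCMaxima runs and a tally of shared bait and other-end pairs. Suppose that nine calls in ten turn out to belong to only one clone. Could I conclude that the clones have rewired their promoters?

I'd be reading a change of coordinate as a change of thing. Yet a maximum estimated from scarce events jitters whenever it's resampled. Each library catches few ligation products per fragment, so an unchanged loop could be scored as lost at one fragment and gained next door. My tally would exaggerate rewiring.

So I couldn't. Good replicates can also match under 10% exactly with ChiCMaxima, while GOTHiC might match half without finding truer loops. Labs' findings vary, so I need to check ours. I'll measure same-bait nearest-call distances between clones, choose a tolerance starting from 20 kb, and report both rates with denominators. That won't resolve switches between adjacent enhancers. For calls still unmatched, I'll overlay quantile-normalized, smoothed profiles, and ask for replicate libraries before attributing any difference to the clones.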